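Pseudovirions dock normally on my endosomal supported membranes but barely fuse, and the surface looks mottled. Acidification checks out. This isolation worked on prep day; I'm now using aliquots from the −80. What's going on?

Freeze-thaw damage is most likely. Frozen endosomes can form patchy membranes that still bind particles but no longer support fusion. Make a new isolation and store it at 4 °C, where it should stay usable for up to two weeks with a modest loss of fusion. Check smoothness and control fusion each session, since docking hides the damage.

The exact fault is uncertain. In order of likelihood:

1. The thawed vesicles have aggregated or spread poorly. You can try a brief spin (about 2,000 × g, 2 minutes), gentle bath sonication and more PEGylated helper liposomes, then check FRAP and fusion, but don't count on a rescue.
2. The receptor or a required protease has lost activity. Suspect this if the membrane becomes smooth and fluid but fusion stays low.
3. The pseudovirions or glass have changed. Test both with a control membrane that previously worked.

The decisive test is to freeze and thaw a small portion of the new isolation and run it beside the refrigerated material. If you need frozen stocks, snap-freezing in about 250 mM sucrose might help, but validate it the same way first.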